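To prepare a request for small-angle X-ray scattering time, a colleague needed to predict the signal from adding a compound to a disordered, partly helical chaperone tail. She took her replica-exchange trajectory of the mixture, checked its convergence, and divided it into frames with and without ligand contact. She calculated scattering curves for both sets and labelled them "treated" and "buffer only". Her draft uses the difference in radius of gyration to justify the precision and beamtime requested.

The "buffer only" curve needs replacing before the request goes out. It comes from a box containing compound, and contact-free frames there can exceed the true ligand-free radius of gyration by something like 1 Å despite passing convergence tests. The beamtime could be spent chasing a nonexistent contraction.

She should simulate the tail alone, preserving the force field, box, temperature ladder and approximate duration, and calculate the control curve from its unscaled replica. Bound minus apo then estimates the effect of binding, while all frames minus apo estimates the net change at the simulated concentration. Both need blocking errors combined in quadrature. Evidence on the offset is sparse, so she should measure her own contact-free mismatch and see whether repeats reproduce it.

If the size change falls within error, the proposal should not promise one. She should also compare apo and bound free-energy maps over radius of gyration and the helical window count Sα. Compact helical states can become more common at unchanged mean size. A gain that withstands different state boundaries would justify adding a helix-sensitive measurement such as NMR.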